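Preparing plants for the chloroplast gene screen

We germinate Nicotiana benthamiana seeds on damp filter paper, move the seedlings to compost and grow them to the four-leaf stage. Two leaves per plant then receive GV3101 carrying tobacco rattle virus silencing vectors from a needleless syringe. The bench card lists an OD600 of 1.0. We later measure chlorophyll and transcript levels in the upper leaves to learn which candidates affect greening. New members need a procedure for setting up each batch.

Use the density on the card. A much weaker suspension is advisable when germinated seeds are bathed in Agrobacterium for many hours, because 1.0 can then sharply reduce the number of silenced seedlings. In this screen the bacteria are applied once, to established leaves, so the standard conditions are appropriate.

1. Raise TRV1 and all TRV2 cultures at 28°C with their antibiotics for about 24 hours. Selection maintains the plasmids while the cells multiply.
2. Spin them down and replace the medium with 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. This removes spent broth and supplies the signal that prompts DNA transfer.
3. Set every strain to OD600 1.0. The stock required is the final volume multiplied by 1.0 and divided by the stock reading. Equal densities keep comparisons between genes fair.
4. Rest the suspensions on the bench for two to four hours, then combine TRV1 with each TRV2 strain one to one. The rest allows induction, and both components are needed for silencing to spread.
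5. Infiltrate two leaves from below, supporting each with a gloved finger. Light pressure fills the air spaces without tearing the blade. Use a clean syringe and gloves for each construct to prevent carryover.
6. Include phytoene desaturase (PDS) and empty-vector plants in every batch. The former show that silencing is working, and the latter reveal any colour change caused by the treatment itself.
7. Keep the plants at about 22°C, with space between groups. Steady conditions make silencing more uniform, and spacing limits cross-contamination.
8. Examine new growth after two to three weeks, when the PDS plants should be bleaching. Avoid sampling the infiltrated leaves, because local damage can alter their pigment.
9. Take upper leaves of matching age for chlorophyll assays and RT-qPCR. A tally of white controls cannot establish how far each candidate transcript has fallen.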